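Staining brain slices for RNA is meant to show where a gene deletion has taken effect. But a region can stain almost normally, and support normal behaviour, when many neurons have lost the receptor concerned. Stained cells probably obscure blank ones, and may be enough to do the work.

Microbiologists know a related surprise. Return two deleted genes to *Mycobacterium marinum*, and its growth in amoebae can recover even though one of the proteins is too scarce to detect. A trace is probably sufficient. Normal performance, in either field, need not mean normal equipment.

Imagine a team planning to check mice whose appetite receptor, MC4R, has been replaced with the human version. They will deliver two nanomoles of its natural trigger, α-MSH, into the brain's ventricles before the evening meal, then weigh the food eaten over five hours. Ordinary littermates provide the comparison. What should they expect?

This test also observes a distant outcome under forgiving conditions, where part of the usual capacity can do the entire job. Appetite suppression stands in for behaviour or growth, although the mechanisms differ. Both groups should lose their appetite equally, making the replacement look faultless.

In fact, such mice are less sensitive to α-MSH. Roughly 40 picomoles separates them from their littermates, while 200, a tenth of the planned dose, erases the difference. The team should find the smallest amount that dependably works in ordinary littermates, then test both groups with that amount, five times as much, and vehicle alone.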